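In single-stranded ancient DNA libraries made with the topoisomerase-based TACS-TOPO protocol, using a uracil-containing adaptor and destroying adaptor dimers with uracil-DNA glycosylase (UDG) and the endonuclease APE 1 erases the C-to-T damage signal at the 3′ ends of reads. This happens even though the sample strand is copied before digestion. The 5′ signal persists, and yield, insert size and mapping rate look normal. Those checks therefore miss the loss, and because this damage is used to authenticate ancient DNA, you could doubt a genuine sample.

The likely explanation is that the enzymes also cut at the sample's own uracils, the damaged cytosines that read as T. Alternatively, the adaptor itself could affect how damaged ends are captured or trimmed. Why the 5′ signal survives is unknown.

To keep the signal, replace the uracil near the first adaptor's 5′ end with a dSpacer, a stable residue lacking a base, and omit both enzymes. Use a short, HPLC-purified, 5′-phosphorylated adaptor, adding 1 µL of 25 µM stock per 25 µL ligation. Copy the strand with Taq polymerase. Amplify with a uracil-tolerant polymerase, holding the PCR mix at 72°C for five minutes before denaturing. This preserves C-to-T at both ends with broadly similar yield and mapping rate. It suppresses dimers less well at very low input, so check for them on a gel.

To check an existing workflow, split a uracil-adaptor library from a known damaged extract just before digestion. Treat half, sequence both halves shallowly and plot substitutions from each end. If only the treated half loses signal, switch to dSpacer without enzymes. If both keep it equally, keep digestion. If both lack it, inspect read trimming and compare a dSpacer library.

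Whether this one-sided loss extends to other protocols using UDG, or to museum, forensic or bisulfite-converted DNA, isn't established. Run the same check, also comparing yield, wherever UDG meets uracils you need to read. Double-stranded KAPA Hyper Prep libraries made without UDG keep their 3′ damage signal, which normally reads as G-to-A, and need no remake.

Digestion remains appropriate when you do not need to read uracils in the sample, as with synthetic DNA or blood cell-free DNA read for fragment size. For scarce samples of this kind, keep the uracil adaptor and add 1 µL each of UDG and APE 1 per 50 µL PCR mix. Incubate at 37°C for 15 minutes before the 72°C step. This gives dimer-free libraries from tens of picograms of synthetic DNA. When you need TACS-TOPO to show damage, use dSpacer and leave the enzymes out.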